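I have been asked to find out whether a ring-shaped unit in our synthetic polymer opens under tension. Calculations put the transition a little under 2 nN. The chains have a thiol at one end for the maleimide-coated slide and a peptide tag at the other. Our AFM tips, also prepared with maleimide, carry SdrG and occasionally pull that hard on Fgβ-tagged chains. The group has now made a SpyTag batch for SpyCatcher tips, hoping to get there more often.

A quick run could have me calling this unit inert when I had never pulled hard enough to test it. Covalent capture may actually cost me force. With SdrG, the same tip anchor is loaded repeatedly, which probably hydrolyzes its succinimide ring and toughens it. With SpyCatcher, a chain gets one pull, and its maleimide adducts will mostly face that pull closed and weak.

So I will keep the Fgβ chains for the main measurement. If we want to use the new batch, I need to replace maleimide on both slide and tip, or open the rings at both with a mildly alkaline soak after coupling. Treating the slide alone would leave the tip as the limit. Neither fix is established for our system, and the soak could harm SpyCatcher or the polymer.

I will run soaked and unsoaked preparations, retain only verified single chains, and compare their median and upper-percentile break forces at the same loading rate. If no transition appears, my report will claim stability only up to the loads those chains really carried.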